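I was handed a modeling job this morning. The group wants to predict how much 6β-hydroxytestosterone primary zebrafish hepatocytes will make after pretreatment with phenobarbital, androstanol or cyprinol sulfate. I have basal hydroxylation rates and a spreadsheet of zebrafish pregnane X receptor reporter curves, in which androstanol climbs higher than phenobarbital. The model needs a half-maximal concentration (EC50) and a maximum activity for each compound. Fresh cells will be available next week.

I can borrow the reporter EC50 values as starting guesses, but scaling my maxima to luciferase could put the predictions in the wrong order. In hepatocytes I should expect phenobarbital to reach around twice androstanol's activity, with cyprinol sulfate barely above baseline. Perhaps liver cells consume the steroid and the bile salt, though that is untested. Nor can I zero the phenobarbital term just because fish lack the constitutive androstane receptor.

Those expectations have little evidence behind them, so I need measured maxima. I'll request 48-hour exposures across the reporter's active ranges, with vehicle and viability controls. Phenobarbital must go to about 3 mM, since it is only halfway up near 1 mM.

Then I'll fit rate = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), taking C as concentration and n as the Hill slope, and put those hepatocyte parameters into the model. Rate multiplied by protein and incubation time gives product while the reaction stays linear. I'll also save medium to see whether the parent compounds disappear.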